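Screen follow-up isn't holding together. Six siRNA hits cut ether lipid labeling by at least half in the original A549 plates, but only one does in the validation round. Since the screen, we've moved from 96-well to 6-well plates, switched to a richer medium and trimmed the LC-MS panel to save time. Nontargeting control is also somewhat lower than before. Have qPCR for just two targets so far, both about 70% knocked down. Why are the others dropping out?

I'd suspect the richer medium first, possibly combined with the trimmed panel. Your lower nontargeting signal suggests that the assay itself has shifted, so I wouldn't discard the five yet.

1. The medium may have changed where the label goes. Extra serum or lipid can dilute the tracer, reduce dependence on synthesis or divert label into neutral ether lipids. Extra palmitate can also hide defects in peroxisomal beta-oxidation, by restoring ether PE labeling in deficient cells and lowering ether PC labeling in controls. Return to the screening medium, with the same serum lot if possible.

2. The panel may have lost the responsive species. Recalculate the original screen using only the retained transitions, which you can do today. If the hits disappear, restore the full list. Reinject the validation extracts with it too, adding alkyldiacylglycerols if you can.

3. Knockdown or labeling may not have scaled. Two qPCR results don't cover the other four targets, and 70% less mRNA can leave plenty of enzyme. A 6-well has about 30 times the area but usually only 20 times the medium, so match confluence, transfection mix and tracer per cell. Check all six targets, by protein where possible.

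4. Some hits may be false positives. Off-target effects are common with siRNA, and the strongest screen results usually shrink on retesting. This becomes my first choice if you changed siRNA sequences or picked hits from single wells.

The quickest experiment is to run nontargeting control, AGPS siRNA, the surviving hit and two dropouts in both media, in triplicate 6-well cultures. Use the original siRNAs, timing and full panel. Transfect everything in the same medium and switch the next day, so delivery is comparable, and normalize to protein or cell count, since slower growth can masquerade as reduced labeling. The palmitate effect is uncertain in A549, so compare ether PE and PC separately before converting to percent of control. A rise in the knockdown's own PE labeling suggests rescue, while falling control PC only narrows the gap.

If the hits return in the old medium, you have a nutrient-dependent effect worth following. If they fail in both while AGPS knockdown works, repeat the exact 96-well protocol once. Drop those that fail there despite good knockdown, and confirm the rest with two independent siRNAs or CRISPRi.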